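A toxicologist would naturally assume that repair inhibitors tolerated by bronchial cell monolayers also suit differentiated airway cultures. The inhibitors are added to make DNA damage visible as strand breaks. Yet in differentiated cultures, for unknown reasons, that dose raises damage in controls, leaving less room to detect a chemical's effect.

Similarly, the "inactive" analogue CLR03 reduces the viability of serum-free fibroblasts at doses where the active compound, CLR01, does not. Control signals fall, and real inhibition looks weak. In both cases, the comparator moves in the direction expected of the treatment and narrows the gap.

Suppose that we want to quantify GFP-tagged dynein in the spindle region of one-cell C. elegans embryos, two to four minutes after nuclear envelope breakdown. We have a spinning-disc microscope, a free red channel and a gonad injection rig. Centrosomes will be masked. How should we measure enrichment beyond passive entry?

Passive entry needs a comparator, and any tendency of that comparator to concentrate will be deducted from the result. An injected tracer thus corresponds to the inhibitor-treated control or the analogue. Were it enriched 1.5-fold, dynein enriched 1.6-fold would score about 1.07 and appear passive.

Those assays call for lower doses, but here the choice concerns chemistry. Dextran, the customary tracer, accumulates in the spindle region, with similar timing across sizes, while polyethylene glycol (PEG) does not. The evidence is limited and the mechanism unknown. Start with nonreactive rhodamine-PEG, provisionally 20–40 kDa, injected at least three hours before imaging. Confirm that intact pronuclei exclude it and that its spindle-to-cytoplasm ratio then settles near one. Only then divide normalised dynein intensity by normalised PEG intensity.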